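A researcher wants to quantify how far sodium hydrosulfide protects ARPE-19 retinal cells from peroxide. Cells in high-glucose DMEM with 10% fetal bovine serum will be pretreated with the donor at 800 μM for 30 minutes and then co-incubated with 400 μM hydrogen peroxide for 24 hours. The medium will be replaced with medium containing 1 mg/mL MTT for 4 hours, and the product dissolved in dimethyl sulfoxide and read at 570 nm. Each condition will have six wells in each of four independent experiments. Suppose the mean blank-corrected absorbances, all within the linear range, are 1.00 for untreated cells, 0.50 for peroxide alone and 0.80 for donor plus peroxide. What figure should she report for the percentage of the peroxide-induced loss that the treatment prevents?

The number depends on what reaches the cells and what they later do with MTT, so start with the donor. Sodium hydrosulfide releases sulfide immediately, and this can escape as gas, oxidise or enter cells. Could it poison them? Sulfide inhibits cytochrome oxidase, but exposure in an open culture falls quickly, and cells in high glucose can lean on glycolysis. Serious toxicity fits poorly with a rise from 0.50 to 0.80. Any modest toxicity is already included in the net benefit she wants to report, and donor-only wells would show its size.

Sulfide remaining after 30 minutes can also consume peroxide in the medium. At these concentrations that could contribute appreciably, but cells spared this way are still spared. It affects the explanation for protection while leaving the measured amount intact. To claim that the cells themselves become resistant, she would need to wash out the donor before adding peroxide.

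Next comes the MTT, which sulfide can reduce without any cells. To explain the rescue, leftover reductant would have to generate 0.30 absorbance units. After 24 hours of evaporation and oxidation, followed by a medium change, far too little should remain. That change also removes detached, mostly dead cells, which properly count towards the loss. The attached survivors make formazan, which stays behind when the MTT medium is removed and then dissolves in dimethyl sulfoxide. Nothing in those steps should favour one group, and the readings are blank-corrected and linear.

Peroxide therefore causes a loss of 1.00 minus 0.50, or 0.50, and treatment recovers 0.80 minus 0.50, or 0.30. Dividing 0.30 by 0.50, she should report that the treatment prevents 60% of the peroxide-induced loss in viability as measured by MTT, raising it from 50% to 80% of the untreated value.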